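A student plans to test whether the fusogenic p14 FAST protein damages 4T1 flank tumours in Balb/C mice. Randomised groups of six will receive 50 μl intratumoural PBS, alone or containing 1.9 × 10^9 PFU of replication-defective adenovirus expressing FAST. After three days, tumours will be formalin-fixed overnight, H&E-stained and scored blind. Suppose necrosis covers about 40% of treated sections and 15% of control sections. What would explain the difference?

Let's write down what differs between the groups. One gets a needle and 50 μl of fluid, while the other gets those plus a large dose of adenovirus plus FAST expression. It is tempting to say that FAST fuses cells into syncytia that then die, but we have changed two things at once.

We can first consider injection damage and the spontaneous necrosis common in 4T1 tumours. Both groups share these, so with randomisation and comparable sections they plausibly explain the 15% baseline but not the extra 25 percentage points.

Could the vector supply that much? We are putting 1.9 × 10^9 PFU, and probably tens of times as many physical particles, into a small mass of tissue. Being replication-defective does not make it inert. Capsids and viral DNA trigger innate sensing, cytokine release and recruitment of neutrophils and macrophages within hours, and these mice are immunocompetent. Day three falls well within the window for the resulting local injury, so the vector could plausibly account for much or all of the gap.

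Now let's ask how strong the FAST contribution should be. Mouse 4T1 cells are relatively poorly transduced by standard type 5 adenovirus, and a non-replicating vector stays largely near the injection track. Fusion could extend its reach somewhat, but killing an additional quarter of the section is a lot to ask. Necrotic area on H&E also does not tell us how the cells died.

So we can conclude that the virus preparation increased necrosis, with vector-driven inflammation and toxicity a leading explanation and any FAST contribution unresolved. We should add an empty or non-fusogenic vector with the same backbone, purified the same way and matched for particle dose, then stain for FAST and look for syncytia at the lesion margins. Only necrosis beyond that control can be credited to FAST, and we should not be surprised if the control also approaches 40%.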